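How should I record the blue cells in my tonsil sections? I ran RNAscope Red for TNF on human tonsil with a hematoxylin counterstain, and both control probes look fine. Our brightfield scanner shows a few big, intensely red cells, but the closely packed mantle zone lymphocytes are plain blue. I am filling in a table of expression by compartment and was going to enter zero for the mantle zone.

Put the slide under a fluorescence microscope with a TRITC/Cy3 filter before entering that zero. The chromogen already on it fluoresces, which can reveal dots lost against hematoxylin. Mantle zone cells offer little except crowded nuclei, so your scanner may be showing only the strongest expressers.

Collect matching brightfield and fluorescence views, using the former for cell boundaries and the latter for dot counts. Don't assign dots that straddle two cells, and be suspicious of haze or objects that also glow green. Photograph your negative probe with the same settings, then pick size, intensity and dot-number thresholds that exclude more than 99% of its cells. Lymphocytes below those thresholds can be entered as "not detected," provided the positive probe shows that their RNA survived.

This advice extrapolates from limited evidence in mouse marrow, so test it in your tonsils. Divide the number of mantle cells positive only by fluorescence by the total positive by fluorescence. That is the share your scanner missed. Make sure your table entry holds with slightly different thresholds.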